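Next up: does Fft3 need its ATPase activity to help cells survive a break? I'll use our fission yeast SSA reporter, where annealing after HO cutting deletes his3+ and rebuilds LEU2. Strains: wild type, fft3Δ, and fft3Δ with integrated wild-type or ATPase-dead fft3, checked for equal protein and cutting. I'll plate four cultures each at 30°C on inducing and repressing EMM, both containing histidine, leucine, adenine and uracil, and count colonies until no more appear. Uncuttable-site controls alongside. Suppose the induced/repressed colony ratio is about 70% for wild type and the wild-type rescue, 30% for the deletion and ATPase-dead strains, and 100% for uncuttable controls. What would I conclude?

The ATPase-dead strain would look just like the deletion, so I need to decide whether the ratio really measures surviving the break. Repair removes his3+ and restores LEU2, which changes what the cells need to grow. But both plates contain histidine and leucine, so repaired and unrepaired cells can each form colonies. Even if the budding yeast LEU2 gene complements imperfectly, I am not selecting for it, and altered marker silencing without Fft3 would not remove colonies either.

My two media also differ in more than HO expression, assuming the usual thiamine-regulated promoter. A chromatin mutant might dislike growing without thiamine, or tolerate the nuclease poorly. The uncuttable controls come out at 100%, though, which ties the loss to a cleavable site. General sickness should cancel in each strain's own ratio, and counting until no more colonies appear keeps me from scoring a long checkpoint delay as death.

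Could the strains simply be receiving different challenges? Fft3 remodels chromatin, so it could influence HO induction or access to the site, but I have checked that cutting is equal. Equal protein argues against the mutant merely being unstable, and the integrated wild-type copy restores survival to 70%, showing that the construct works and that the deletion's defect comes from losing Fft3. An inactive remodeller might sit on chromatin and obstruct repair, but survival is no worse than with no protein at all, so I have no reason to invoke that.

None of these plausibly explains a fall from 70% to 30%. With the four cultures in reasonable agreement, I would conclude with good confidence that Fft3 needs its ATPase activity to promote survival after this HO break, and that the inactive protein provides no detectable rescue. Some cells clearly survive without it, and colony counts do not identify whether it helps resection, annealing or recovery. My question was about survival, so I'll run the experiment as planned.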